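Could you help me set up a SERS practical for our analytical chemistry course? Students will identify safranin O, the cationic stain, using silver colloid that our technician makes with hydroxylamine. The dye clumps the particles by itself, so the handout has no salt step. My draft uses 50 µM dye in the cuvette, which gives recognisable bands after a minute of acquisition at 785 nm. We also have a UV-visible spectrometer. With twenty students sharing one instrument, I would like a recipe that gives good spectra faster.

When a dye aggregates the silver unaided, SERS intensity can depend more on the clusters it creates than on how many molecules are present. Berberine on hydroxylamine-reduced silver is invisible at 0.1 µM, brightest near 1 µM and several times dimmer from 10 to 100 µM. Your quickest gain may therefore come from using much less safranin. The evidence covers only that compound and recipe, so check your dye as follows.

1. Prepare aqueous stocks at 2, 20, 200 and 2000 µM. Mix one volume of each with nineteen volumes of fresh colloid to give 0.1, 1, 10 and 100 µM.
2. Acquire spectra with fixed settings and the same delay after mixing. Integrate one well-resolved safranin band. Take repeats, and do not read much into differences of 5-10%.
3. Record extinction at a matched age. Look for the strongest long-wavelength aggregate band, keeping it distinct from the dye's own visible absorption. With berberine it lies near 700 nm and is strongest where the signal peaks. Visible clumping is a poor test, since excess dye causes that too.
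4. Fill in around the best point. If 1 µM wins, for example, try 0.3, 0.5, 2 and 5 µM.
5. Normalise several bands to their own maxima and plot them against concentration. If the curves agree, reorientation of the dye is an unlikely explanation.
6. Put the winning concentration and delay in the handout, then shorten the acquisition as far as the signal allows.

Do not replace the scan with a monolayer calculation. For berberine, reasonable particle counts give answers from about 0.2 to 5 µM, covering the entire peak.

Have the technician compare future batches at your chosen concentration, and try a lower dose in fresh colloid before discarding a weak one. If you later add salt, repeat the scan.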